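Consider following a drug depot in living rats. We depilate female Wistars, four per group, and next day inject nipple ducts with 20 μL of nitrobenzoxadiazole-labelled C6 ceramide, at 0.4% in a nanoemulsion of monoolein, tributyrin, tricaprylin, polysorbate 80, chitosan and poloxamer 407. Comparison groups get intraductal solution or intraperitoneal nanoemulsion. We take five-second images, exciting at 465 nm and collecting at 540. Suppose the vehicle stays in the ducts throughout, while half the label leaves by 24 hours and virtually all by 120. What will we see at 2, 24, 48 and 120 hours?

We will see bright spots over the injected glands at 2 hours, roughly half the signal at 24, less at 48, and essentially background at 120. The intraductal solution will probably fade sooner, and intraperitoneal dosing should give no focal mammary signal.

Could the retained vehicle keep glowing and mimic ceramide? It would need to absorb appreciably at 465 nm, but these glycerides and polymers lack a strong visible chromophore, whereas we inject about 80 μg of labelled ceramide well matched to our filters. Depilation removes fluorescent fur, and skin adds a fairly steady background shared by all groups. We therefore watch the label leave while the vehicle remains unseen.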